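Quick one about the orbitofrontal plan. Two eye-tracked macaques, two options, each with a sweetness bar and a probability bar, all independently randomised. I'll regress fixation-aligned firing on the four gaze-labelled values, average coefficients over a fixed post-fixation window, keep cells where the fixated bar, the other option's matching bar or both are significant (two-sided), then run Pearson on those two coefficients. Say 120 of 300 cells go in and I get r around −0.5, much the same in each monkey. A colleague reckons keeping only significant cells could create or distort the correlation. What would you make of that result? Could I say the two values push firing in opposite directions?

I'll start with what the selection does to a scatter plot of the two coefficients. Keeping cells where either is significant, two-sided, cuts a box out of the middle. That cut treats same-sign and opposite-sign pairs alike, so it cannot give a negative tilt to a cloud that has none. It can strengthen an existing tilt by removing weak cells near the origin, so the correlation across all 300 will probably be smaller. Nor is this mostly a set of chance hits, since two tests at 5% would admit roughly 30 cells, against your 120.

Next I wonder about correlated estimation errors. Positively correlated regressors give negatively correlated coefficient errors, which could mimic opposition. But I would need a regressor correlation of roughly 0.5, with noise dominating the coefficients, to get this result that way. Your bars are independently randomised, and although gaze preferences can introduce some dependence after relabelling, that much is unlikely. The correlation matrix of the four regressors will show it directly.

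With 120 cells, r of −0.5 has a rough 95% interval of −0.35 to −0.62, and it appears in each monkey. I would take it as a real relationship.

So yes, you can say that, among neurons coding at least one of these values, the fixated bar and the other option's matching bar tend to influence firing in opposite directions, consistent with coding their relative value. That describes a population tendency, and does not mean that every cell codes both or computes an exact difference. I would report −0.5 as applying to the selected cells and give the all-cell correlation beside it, which answers your colleague's fair point about magnitude.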